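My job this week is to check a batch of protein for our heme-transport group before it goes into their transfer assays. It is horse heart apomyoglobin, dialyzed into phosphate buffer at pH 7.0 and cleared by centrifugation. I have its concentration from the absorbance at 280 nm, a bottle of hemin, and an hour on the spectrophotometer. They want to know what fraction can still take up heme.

Is an hour enough? It might not be for a TANGO2-family protein, where ferric hemin can leave the 412 nm peak undetectable for over four hours and 5 mM DTT can speed and strengthen it. There I would follow reduced and unreduced samples in darkness for six hours before trusting a negative or titrating. But this is apomyoglobin, which takes up ferric hemin within seconds to minutes. I have no reason to add reductant or extend the booking.

I'll put 5 µM protein in one cuvette and buffer in the reference, then add fresh hemin to both in 0.5 µM steps up to 10 µM, keeping the added volume small. After each addition I'll mix, allow a minute or two for a steady reading, and record the metmyoglobin Soret absorbance near 409 nm.

Binding is tight, so the plot should break sharply when the sites fill. I'll fit lines on either side of the break and divide the hemin concentration at their intersection by the protein concentration. With one site per molecule, that is the fraction they need.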